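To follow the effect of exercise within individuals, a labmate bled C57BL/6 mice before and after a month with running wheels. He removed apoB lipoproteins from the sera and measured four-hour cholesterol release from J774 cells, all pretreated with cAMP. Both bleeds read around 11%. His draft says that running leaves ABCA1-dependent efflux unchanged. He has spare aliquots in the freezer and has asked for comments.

His measurements cannot support that sentence. When mouse serum draws out 10-12% of the label, ABCA1 probably accounts for just one percentage point, plausibly zero to two. The substantial share familiar from human serum is severalfold too generous. Running could halve the ABCA1 component and shift his reading by only half a point. Using each mouse as its own control does nothing to separate the pathways.

He should thaw both bleeds and assay them together, in triplicate or more, on cells kept with and without 0.3 mM cpt-cAMP for 16-18 hours. After removing each condition's serum-free blank, he should take induced minus uninduced efflux, negatives included, and analyse each animal's change in that difference. A severalfold cAMP response with lipid-free apoA-I will verify induction.

The one-point expectation has not been widely replicated, so a preliminary plate should establish his own signal and the replication it needs. Without a rerun, he can report similar total efflux and state that the ABCA1 portion was unmeasured but probably small.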